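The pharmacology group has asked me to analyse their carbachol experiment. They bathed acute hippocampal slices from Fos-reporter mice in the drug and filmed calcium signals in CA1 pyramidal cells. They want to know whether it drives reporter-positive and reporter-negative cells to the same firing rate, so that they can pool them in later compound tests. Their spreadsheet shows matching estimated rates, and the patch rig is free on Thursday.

I can't approve pooling yet. Induced CA1 cells can look electrically ordinary and decay normally while giving less calcium signal per spike, so this match could hide higher or differently patterned firing. The evidence is slim and may not cover our indicator, reporter or drug. On Thursday I'll image both types in carbachol while evoking counted spikes and bursts. I'll calculate g as positive over negative integrated signal per spike. If responses are roughly linear, dividing their positive-to-negative ratio of integrated ΔF/F per second by g will estimate the firing ratio.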